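Rinse water poured off a soil's heavy mineral fraction carries away more than the salt used to separate it. Organic carbon goes too, in amounts that differ between soils, so the cleaned fraction reads low and comparisons shift.

In brain imaging, deleting corrupted frames removes the largest head movements from the record. Average motion then looks ordinary even for someone who lost much of the scan. The mechanisms differ, but both results describe only the leftovers.

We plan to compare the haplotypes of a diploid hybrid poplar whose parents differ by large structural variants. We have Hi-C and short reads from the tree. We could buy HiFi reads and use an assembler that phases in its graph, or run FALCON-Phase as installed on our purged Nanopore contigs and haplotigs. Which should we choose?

The second route trims before it compares, and trimming by resemblance tends to erase differences. Unmatched haplotig ends are our lost carbon, and a tidy final alignment is our ordinary motion score. Suspect understated divergence, although its size in this hybrid is unknown.

Prefer graph phasing, which avoids this step. FALCON-Phase cuts haplotigs to their aligned spans and can lose tens of megabases, so if cost favours it, proceed as follows.

1. Record the input's length and Merqury k-mer completeness.
2. Compare default minced length with input, allowing for unplaced haplotigs.
3. Unless little is lost, edit placement to report zero and full length for each placed haplotig, and mince again.
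4. Phase, then check both phases together. Missing heterozygous k-mers should barely increase.
5. Call differences from unzip-style haplotigs aligned to the phased primary.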